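When chemists need to stop glutaraldehyde from stiffening a material, they can mop it up with lysine hydrochloride. Judged by the colour that develops, a moderate amount acts faster than a great excess, probably because the extra salt hinders the reaction. A next-day reading hides this, since the high doses get there eventually.

Testing bacteria for ultraviolet-induced mutation holds a related surprise. A strong exposure can produce fewer detectable mutants than a weak one, probably by killing them, and regrowth of the survivors masks the damage. In each case, more input buys less result while a convenient observation looks normal.

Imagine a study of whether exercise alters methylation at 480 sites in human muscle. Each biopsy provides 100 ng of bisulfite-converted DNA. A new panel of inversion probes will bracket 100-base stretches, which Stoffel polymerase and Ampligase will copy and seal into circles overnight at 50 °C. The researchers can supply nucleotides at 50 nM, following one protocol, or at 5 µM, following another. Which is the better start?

The richer recipe appeals because it should make the enzyme faster, which is the reasoning behind the surplus lysine and the stronger lamp. The wanted result, though, is circles containing muscle DNA. The misleading observation would be a healthy library concentration, to which empty circles also contribute. Biopsies could be spent before anyone noticed.

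Capture can collapse at just 500 nM, perhaps because the polymerase pushes aside the probe end that must be sealed. Other groups succeed at higher concentrations, so treat this as a possibility to check.

Start with 50 nM and a full 16 hours at 50 °C. Even a tenth of that concentration far exceeds what the targets require. On spare DNA, sequence reactions at 5, 50 and 500 nM, and find those with the largest share of inserts. Use whichever of them covers most sites, and size the study for about 240 usable ones.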